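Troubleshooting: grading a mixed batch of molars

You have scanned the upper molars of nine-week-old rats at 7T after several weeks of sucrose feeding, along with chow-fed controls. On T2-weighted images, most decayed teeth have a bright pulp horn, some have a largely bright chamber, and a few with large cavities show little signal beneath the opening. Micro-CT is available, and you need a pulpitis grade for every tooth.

A quick ranking by brightness would call healthy pulps inflamed and place the worst teeth among the mildest. Sound horns are routinely bright at this age, while severe inflammation at an exposure appears dark.

To fix the grading, establish lesion depth by micro-CT and outline normal horn brightness in the controls. Then page through adjacent slices.

- If only the horn is bright, write "indistinguishable from normal." Early pulpitis remains possible and requires histology.
- If brightness reaches further across the coronal pulp, write "suggests spreading inflammation." Do not expect a higher peak.
- If a dark zone surrounds an exposure, write "suggests severe inflammation."

To document darkening, divide the highest pulp value immediately under the lesion by the highest deep masseter value in that slice. Exclude neighboring bright pulp, and confirm that muscle T2 is stable between animals.

Support for these grades is still limited. Make sure that controls left out of your outline grade negative, and check that CD43- and CD68-positive cells follow the widened bright areas and gather in the dark zones.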